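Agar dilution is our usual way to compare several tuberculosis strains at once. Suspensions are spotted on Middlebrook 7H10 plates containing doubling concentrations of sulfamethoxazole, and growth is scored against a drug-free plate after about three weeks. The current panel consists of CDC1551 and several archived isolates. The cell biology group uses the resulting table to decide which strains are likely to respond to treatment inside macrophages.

CDC1551 carries a truncated MetH methionine synthase, and these plates contain no vitamin B12. The strain therefore recycles folate through MetE. Inside cells, where B12 seems to be available, MetE is repressed and folate is thought to be locked up as methylfolate. Ordinary plates can thus make a highly responsive strain look insensitive.

1. Check metH across the panel and include intact H37Rv, so that a strain-specific weakness is recognizable.
2. Pour three series: plain, with 1 µM cyanocobalamin, and with cyanocobalamin plus 1 mM L-methionine. The third helps distinguish folate trapping from methionine shortage. Store them in darkness, because B12 is light-sensitive.
3. Extend dilutions down to 0.03 µg/mL, since endpoints may drop as much as a hundredfold or more.
4. Spot matching drug-free plates, because an endpoint means nothing if B12 alone prevents growth.
5. Report the plain MIC divided by the B12 MIC, expecting large values only with defective MetH.
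6. Titrate B12 and confirm with macrophage colony counts, because these amounts come from broth and need checking on agar.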